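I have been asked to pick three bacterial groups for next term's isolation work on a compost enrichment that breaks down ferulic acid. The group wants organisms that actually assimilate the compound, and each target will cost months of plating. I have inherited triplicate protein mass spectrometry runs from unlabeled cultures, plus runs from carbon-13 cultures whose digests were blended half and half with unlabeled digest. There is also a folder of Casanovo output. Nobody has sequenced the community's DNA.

My shortlist depends on which taxa own the labeled peptides, and that depends on getting the sequences exactly right. Without genomes, the predictions have to serve as my database.

My first instinct is to include them all so that I miss nobody. But some will be slightly scrambled versions of real peptides, identical in mass and fitted to these very spectra. One of those could take the match from the correct entry without the decoys noticing. I would see label attached to nothing, or to the wrong genus, and we might spend months on the wrong medium. Dropping odd matches at the end would still leave the real consumer short of peptides. I need to keep those competitors out from the start.

So I will pool the predictions from unlabeled material and retain scores above 0.99. I will search them as whole peptides, without cleavage, at a 1% false discovery rate, and get incorporation from MetaProSIP.

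I can't assume that threshold suits compost, since it rests on fairly simple communities. I will redo everything at 0.95, 0.98 and 0.995, then take the setting with the most labeled peptides seen in at least two samples and matching plausible reference proteins. I also want to see which spectra change hands, because that is where strictness pays back its losses.

For an error check, I will add tryptic sequences from an organism that cannot be present. If I identify E of those and T targets, with r foreign entries per target entry, my estimate is E(1 + 1/r)/(T + E). Around 1% would satisfy me, though near misses slip past it, so I will watch the fraction without a reference match too.

Finally, I will assign lowest common ancestors, counting leucine and isoleucine as one, and demand three replicated peptides per taxon. Unplaced or unexpected labeled peptides get similarity searches. Only then will I rank candidates by incorporation, noting that scarce degraders could be missing.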